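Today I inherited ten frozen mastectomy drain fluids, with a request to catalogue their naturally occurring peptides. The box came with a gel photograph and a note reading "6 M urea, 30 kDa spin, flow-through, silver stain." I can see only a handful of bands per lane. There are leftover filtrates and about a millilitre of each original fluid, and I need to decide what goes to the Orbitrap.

The tempting move is to inject the leftover filtrates and trust the instrument's sensitivity. But filtration in plain urea recovers peptides badly, so my catalogue would be thin too. I'll go back to one original fluid and incubate three aliquots for 30 minutes before spinning: urea only, urea plus 0.05% RapiGest, and urea plus 0.1% trifluoroacetic acid. If an additive fills out the lane, the old preparation was the bottleneck. Whichever buffer identifies the most unique peptides gets used for all ten. For now, that photograph tells me only what urea extracted.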